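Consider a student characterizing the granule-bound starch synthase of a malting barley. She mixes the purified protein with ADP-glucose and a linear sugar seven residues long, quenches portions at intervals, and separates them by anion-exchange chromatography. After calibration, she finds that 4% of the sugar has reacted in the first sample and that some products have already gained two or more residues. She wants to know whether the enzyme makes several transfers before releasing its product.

Products with several added residues arise in two ways. A processive enzyme keeps hold of the chain, whereas a distributive enzyme releases it and may bind it again. At low fractional conversion x, rebinding extends about rx/2 of the products again, where r is their reactivity relative to the starting acceptor.

It is tempting to set r to 1, which predicts 2% here. However, barley granule-bound starch synthase is nearly three times as active at a degree of polymerization (DP) of 8 as at DP7, so rebinding alone gives nearly 6%. Its mechanism also seems to change there: short chains grow distributively, DP7 collects, and longer chains appear to grow processively. The student's acceptor straddles the change, and she needs to test both sides.

1. Find the jump by assaying all available lengths, for example at 10 mM with 1 mM ADP-glucose. Obtain relative rates, k, at subsaturating acceptor for modeling.
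2. Incubate DP8 and DP3 in parallel, using 5 mM acceptor and 7.5 mM ADP-glucose. Include soluble starch synthase I as a distributive control.
3. Collect samples from a few percent conversion until the donor runs out, allowing the DP3 products time to pass DP8. Reject later samples, since ADP can drive the reaction backward.
4. Integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) to predict distributive molar concentrations. Assign unmeasured lengths the last measured k, then vary it.
5. Compare both reactions with the prediction at equal glucose incorporation. Similar distributive rates give a traveling bell shape. Processivity gives an early tail while the acceptor still outnumbers its first product.
6. Plot the multiply extended share of DP8's products against conversion. Rebinding vanishes at zero conversion, so a positive intercept favors processivity.

She should give a verdict for each length, remembering that product profiles do not directly show a chain staying bound.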